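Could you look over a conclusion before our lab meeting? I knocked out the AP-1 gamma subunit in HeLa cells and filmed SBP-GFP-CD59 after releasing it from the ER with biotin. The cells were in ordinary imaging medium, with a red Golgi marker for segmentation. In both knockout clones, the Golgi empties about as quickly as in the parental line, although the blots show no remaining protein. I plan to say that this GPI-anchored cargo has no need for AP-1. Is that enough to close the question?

Repeat the comparison with and without nocodazole before you say that. Cells lacking AP-1 can drain their Golgi through microtubule-dependent tubules that appear to be unsorted, so your curves establish only that bulk exit speed is preserved.

Give half the dishes of each line 10 µM nocodazole four hours before biotin, and keep it present. Confirm that the stacks scatter and that parental cells still export CD59. Film for two hours and include every stack in the mask. Measure arrival separately, since late delivery can imitate slow departure.

Fit from the peak with F(t) = A·exp(−t/τ) + C, then calculate τ(knockout)/τ(parental) for each condition across independent experiments. A ratio near one without the drug that rises, perhaps toward two, with it suggests a bypass was hiding the defect.

With microtubules intact, also count CD59 tubules and release VSVG alongside. These cargoes normally travel separately, so shared tubules suggest failed sorting. Evidence for such mixing comes from few cells, so score plenty yourself.

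Nocodazole is artificial, so a delay would demonstrate a role in microtubule-independent export without giving AP-1's share of normal traffic.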